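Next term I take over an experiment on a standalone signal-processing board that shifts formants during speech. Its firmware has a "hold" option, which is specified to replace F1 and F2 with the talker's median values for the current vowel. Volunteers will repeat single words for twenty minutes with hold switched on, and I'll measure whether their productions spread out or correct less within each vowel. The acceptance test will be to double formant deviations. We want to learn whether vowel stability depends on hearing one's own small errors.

The conclusion depends on how much deviation hold really removes, and the acceptance test won't tell me that. A custom Audapter mode magnifies accurately on average at gain 2.5, yet leaves about half the mid-vowel deviation at gain 0, its equivalent of hold. Our board is a different implementation and might do better or worse, so I can borrow neither that fraction nor the zero in the specification. If I called hold complete removal and behavior stayed the same, I could wrongly declare vowel stability independent of feedback.

Here is what I need to do.

First, I'll wire the microphone and the headphone feed into one recorder, collect a baseline, and find each talker's median F1 and F2 for each vowel.

Second, I'll pilot hold along with a gain 1 condition that passes through the board with deviations unchanged. That control shows what my comparison gives when no reduction is requested.

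Third, I'll track both channels offline over 40–60% of each vowel. Since we also care about correction within the vowel, I'll repeat this over 5–30%, where the delivered reduction could be different.

Fourth, I'll convert each formant to cents, c = 1200 × log2(F / median), and get each trial's distance, D = sqrt(c1² + c2²). For every talker, condition and window, I'll calculate R = mean heard D / mean produced D. Complete removal would put R near 0, and no reduction would put it near 1.

Fifth, before the main study I'll write down that anyone with R of 1 or more under hold is excluded. I'll keep recording both channels throughout and report R with the setting.

If production doesn't change, my claim will be that a reduction of the measured size had no detectable effect, since R can't say whether talkers hear what remains. I'll list the condition as partial attenuation unless the recordings show otherwise, and run the two-channel pilot before recruiting.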